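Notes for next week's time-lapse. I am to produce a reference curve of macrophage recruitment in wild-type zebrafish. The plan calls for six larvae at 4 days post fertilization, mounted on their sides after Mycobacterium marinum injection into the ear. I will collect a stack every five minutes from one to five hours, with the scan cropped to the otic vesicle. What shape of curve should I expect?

My first guess is a steady climb, but that assumes the journey ends within my frame. Whenever observation is confined to a destination, travellers that stop just short are invisible. The resulting curve describes admission, which may be far smaller than arrival.

My frame ends at the vesicle wall. With 3-day larvae, that would be a reasonable place to count. At 4 days, macrophages enter less readily, and a wider movie should finish with cells grouped around the ear, perhaps with only a few inside. Why entry declines is not established, and I cannot put a number on it. Still, I should expect the cropped scan to give a shallow curve, possibly almost flat. I might blame the inoculum, and would have no images of the surrounding tissue to put me right.

I will open up the field and add mock-injected larvae. In a first session, I will measure macrophage density at increasing distances from the wall and see where the excess in infected larvae runs out. That distance becomes the fixed edge of a counting band. For the reference movies, I will plot the interior and the band separately, then use their sum, less the mock mean, as the recruitment curve. If the lab needs a curve for the interior alone, I will inject at 3 days.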